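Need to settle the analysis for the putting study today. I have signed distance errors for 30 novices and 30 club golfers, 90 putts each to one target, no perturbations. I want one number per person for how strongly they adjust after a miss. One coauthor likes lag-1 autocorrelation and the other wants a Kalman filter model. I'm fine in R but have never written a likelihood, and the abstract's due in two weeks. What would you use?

I'd use lag-1 autocorrelation on each person's steady-state putts. Early runs of long or short putts, while people learn the green's speed, inflate it and could make novices look like weak correctors. With 90 putts and no perturbations, a Kalman model will struggle to separate correction rate from planning and execution noise, and early errors can drive its fit too.

Keep putts in order and fit MASS::rlm(error ~ 1, psi = MASS::psi.bisquare) to the last ten. Add earlier putts one at a time, refitting, and keep the window with the narrowest 95% interval, 2 * qt(0.975, n - 1) * SE. This returns a window even if someone never settles, so check that it's flat, near zero and not very short.

Within it, use acf(error, plot = FALSE)$acf[2], provided no putts are missing. Otherwise, correlate only consecutive pairs. Short windows bias this downward, so subtract its average over shuffles of the same putts. Compare groups with a Welch t test and confidence interval. The window rule isn't well established, so check that the conclusion holds with everyone's last 30 putts.

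Positive values suggest undercorrection, negative values suggest overcorrection, and values near zero are consistent with well-tuned correction. Each person's standard error is about 1/sqrt(n), which is fine for comparing groups of 30 but poor for ranking individuals.

The catch is that autocorrelation also depends on the mix of noise, and someone with no drift who never adjusts scores zero too. Describe it as serial dependence in errors, report each group's error SD and window lengths alongside it, and don't call it a learning rate.

Your other coauthor's model would be worth fitting hierarchically for the full paper, ideally with added perturbations, once simulations show that it recovers known parameters.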